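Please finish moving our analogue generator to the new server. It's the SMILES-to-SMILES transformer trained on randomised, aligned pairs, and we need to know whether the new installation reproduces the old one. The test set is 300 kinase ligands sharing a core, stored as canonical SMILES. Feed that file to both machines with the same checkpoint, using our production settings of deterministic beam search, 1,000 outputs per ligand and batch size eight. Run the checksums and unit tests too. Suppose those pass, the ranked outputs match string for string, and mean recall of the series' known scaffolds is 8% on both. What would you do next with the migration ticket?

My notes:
The number that catches my eye is 8%, which seems low for a thousand outputs per ligand within one series. The model learned from randomised, aligned strings and is being given canonical ones. Because alignment encourages it to follow the input's atom order, a single spelling of each ligand may steer edits towards the same few positions. The beam may also spend many slots on different spellings of one molecule. Either could depress recall, but both machines receive the same file, and the old one scores 8% too. The move didn't cause it.

Could the agreement be hollow? Equal recall alone would be weak evidence, since parsing, deduplication and reduction to scaffolds discard most of the detail, and different outputs could collapse to one figure. My comparison sits upstream of that loss, though. Some 300,000 strings agree in content and rank. A changed vocabulary, misloaded weights or meaningful numerical drift would almost certainly disturb the closely scored candidates deep in those beams.

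The shared core does narrow the chemistry tested, so some rare tokens may never appear. Yet those tokens use the same embedding lookup and attention operations as the rest, the checksums cover the copied files, and the unit tests pass. I see no plausible installation fault that would spare all these outputs while waiting for another chemotype. Randomised inputs would go through that same arithmetic, so trying them would mainly tell me about the model.

Batching and decoding could matter if the test differed from real use, because padding and batch shape can alter floating-point results, and sampling would introduce random number generators. But deterministic beam search, a thousand outputs and batches of eight are our production settings. I have exercised the route people actually use.

I'll close the ticket as successfully reproduced, recording the checkpoint, settings, passing checks, exact match and identical recall. I'm about as certain as a migration test allows, and it needs no further runs.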